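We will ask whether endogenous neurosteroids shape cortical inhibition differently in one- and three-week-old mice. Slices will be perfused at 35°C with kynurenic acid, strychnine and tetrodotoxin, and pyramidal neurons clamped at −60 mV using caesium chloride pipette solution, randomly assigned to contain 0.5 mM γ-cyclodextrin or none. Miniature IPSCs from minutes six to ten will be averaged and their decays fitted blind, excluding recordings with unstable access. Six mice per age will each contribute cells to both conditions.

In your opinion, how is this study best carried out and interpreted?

With action potentials, glutamate receptors and glycine receptors blocked, the miniature currents report synaptic GABA-A receptors. Neurosteroids prolong these currents by reaching the receptor through the membrane, so intracellular γ-cyclodextrin can draw them away and shorten the decay. Receptor subunit composition also changes with age, but comparing cyclodextrin with control within each age accounts for baseline kinetics, while the shared recording window matches ordinary washout.

Cyclodextrin could conceivably alter receptors or extract membrane lipids, an effect that control cells would not share. To mimic a developmental change, however, this would have to be both substantial and age dependent. Cholesterol depletion usually employs several millimolar methyl-β-cyclodextrin, whereas γ-cyclodextrin extracts cholesterol poorly and is present at only 0.5 mM. This explanation is therefore unlikely. Equimolar α-cyclodextrin, whose cavity is too small for steroids, offers an optional check.

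Slower dialysis of larger, older neurons could also understate their response. However, prominent miniature currents arise largely near the soma, which should be reasonably well dialysed after six minutes with good access. Comparing early and late portions of the window would reveal continuing drift.

The study can proceed as designed. The key test is the age-by-treatment interaction on log decay time, with cells nested within mice, so that proportional changes are compared despite different baselines. The likeliest result is slower control decay and greater shortening by cyclodextrin at one week. That would indicate a stronger endogenous neurosteroid influence in younger cortex, whether through more steroid or more sensitive receptors.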